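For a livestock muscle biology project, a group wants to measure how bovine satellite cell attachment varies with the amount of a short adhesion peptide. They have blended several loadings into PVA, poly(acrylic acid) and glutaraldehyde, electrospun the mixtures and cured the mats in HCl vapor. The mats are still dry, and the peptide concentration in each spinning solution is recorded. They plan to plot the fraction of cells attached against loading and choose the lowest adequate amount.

The usual approach is to wash in water and plot against nominal loading, which wrongly assumes that the peptide stays put.

Let L be the amount loaded and r the fraction retained. Cells encounter only rL. Curing fixes the fibers without securing the peptide, so r falls throughout a day in water or medium. Attachment then approaches that on plain PVA even when L is raised. The quantity to change is therefore r.

Do this by immersing the dry mats first in 1 M NaOH, a corrosive, for 12 hours at room temperature. Then wash with medium to a stable, normal pH, sterilize and condition them. This step is empirical, and neither covalent bonding nor optimal conditions have been established.

Estimate r with fluorescent peptide as M/(M + S), where M is the amount in the mat and S is the total in all soaks. Use pH-matched standards and a dye-only alkali control.

Finally, calculate attached/(attached + floating) after shaking at 50 rpm for 10 minutes, a few hours after seeding. Use base-treated, peptide-free mats for the zero point.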